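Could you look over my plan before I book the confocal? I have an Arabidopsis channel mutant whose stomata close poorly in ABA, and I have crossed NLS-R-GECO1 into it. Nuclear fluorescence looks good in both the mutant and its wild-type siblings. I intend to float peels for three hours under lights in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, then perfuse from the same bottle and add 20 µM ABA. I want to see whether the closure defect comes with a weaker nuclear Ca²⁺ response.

Make a second bottle, identical except that it lacks CaCl₂, and use that at the microscope. Your original recipe is right for opening stomata, but its calcium can keep nuclei firing even with that much potassium. A mutant that responds poorly to ABA may still produce those fluctuations normally, so you could miss a real defect.

Spend your first session recording both buffers for the full duration, with a vehicle switch. The supporting evidence comes from a single laboratory, so see for yourself that omission gives flat traces. Check that wild type still answers ABA, too.

For the experiment, move each peel into the second buffer just before imaging. Take frames ten seconds apart through five minutes of baseline and 45 minutes of ABA, still without calcium. End with five minutes of 100 mM CaCl₂ to verify the sensor.

Normalize as (F − F₀)/F₀, where F₀ is the baseline mean. Compare genotypes by area under the curve and by the number of rises and falls of at least 0.5, provided that clears your noise.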